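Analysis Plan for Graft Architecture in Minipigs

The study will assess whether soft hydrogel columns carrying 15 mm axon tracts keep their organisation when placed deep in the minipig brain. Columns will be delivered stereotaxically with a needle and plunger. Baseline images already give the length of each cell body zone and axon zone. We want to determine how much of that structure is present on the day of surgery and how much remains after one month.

Delivery will be standardised first, because tissue entering an open needle on the way down can compress a graft, and that damage could later be misread as degeneration. Holding the plunger still during release cannot prevent it. Every loaded needle will therefore wear a sterile polymer sleeve with a sealed, triple-slit end, tuned beforehand in gel. At target depth, the surgeon will fix the needle, pull the sleeve up to break the seal, and retract both over the immobilised plunger.

A few animals will be euthanised directly afterward. Slabs about 2 mm thick enclosing the trajectory will be immunolabelled, cleared and optically sectioned. For each zone, we will divide implanted length by baseline length, allowing for size changes during clearing. Success will require distinct zones and axons running the length of the lumen, regardless of the shell's appearance.

Only informal rat evidence supports the sleeve, so the one-month cohort will proceed after this check succeeds. We will also record track width, which the sleeve increases. Persistence will be reported separately, since intact grafts may still lose axons.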